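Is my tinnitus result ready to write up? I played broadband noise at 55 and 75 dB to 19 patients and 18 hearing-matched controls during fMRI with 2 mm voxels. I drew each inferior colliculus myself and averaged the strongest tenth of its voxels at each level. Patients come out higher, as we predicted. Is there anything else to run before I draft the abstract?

Best answer: Yes, rerun it with an atlas template. An increase like yours can vanish in the same scans under a shared outline and a fixed voxel set. The outline seems to be the bigger influence, and it can shift patients more than controls despite matching. A template colliculus holds roughly 30 of your voxels, so you would be averaging about three.

Have someone redraw your masks blind to group. In both mask types, pick the top 10% by each level's t-statistic, then by a single F-test of all sounds against baseline. Use the F set to compare levels, and add a whole-mask mean. Compute 100 × mean coefficient / mean baseline for each set, and tabulate group differences with confidence intervals, changing one choice at a time.

Next, subtract each person's template value from their hand-drawn value and test that difference between groups. Merely losing significance doesn't demonstrate an interaction.

If both outlines give a similar increase, write it up. If not, say it depends on the method. The evidence here is thin, and disagreement wouldn't prove your increase false.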